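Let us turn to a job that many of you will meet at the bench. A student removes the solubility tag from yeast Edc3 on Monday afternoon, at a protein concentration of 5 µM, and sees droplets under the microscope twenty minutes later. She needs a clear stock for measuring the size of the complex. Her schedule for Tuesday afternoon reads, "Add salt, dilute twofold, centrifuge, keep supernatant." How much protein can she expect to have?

Notice the full day between the droplets and the rescue. Edc3 condensates grow harder to dissolve as they age, and even young ones resist salt and glycerol. They also form below one micromolar, so halving the concentration will leave much of her protein in the pellet. What dissolves them is arginine, and less is needed after an hour than after a day. She should test fresh aliquots within that first hour, using zero to 750 millimolar pH-adjusted arginine, compare gel bands before and after spinning, and keep the lowest concentration that recovers nearly everything.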